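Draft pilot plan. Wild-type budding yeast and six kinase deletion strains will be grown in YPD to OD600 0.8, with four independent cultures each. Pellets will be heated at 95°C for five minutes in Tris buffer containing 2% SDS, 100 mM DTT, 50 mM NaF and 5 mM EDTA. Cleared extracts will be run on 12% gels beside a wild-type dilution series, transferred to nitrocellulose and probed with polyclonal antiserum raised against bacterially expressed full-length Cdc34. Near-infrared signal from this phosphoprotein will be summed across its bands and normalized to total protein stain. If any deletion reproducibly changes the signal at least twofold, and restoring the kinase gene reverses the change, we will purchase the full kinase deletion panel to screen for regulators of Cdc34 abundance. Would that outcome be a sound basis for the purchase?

We want to know whether anything besides the amount of Cdc34 could give a reproducible, reversible twofold change. At harvest, the cultures are matched for density. At lysis, hot SDS rapidly stops proteases and phosphatases, with fluoride and EDTA as backup. Boiling yeast doesn't extract everything, but total protein normalization corrects for overall yield, and we have no particular reason to expect selective loss of a small soluble enzyme.

Because Cdc34 is an E2, some carries ubiquitin as a thioester and could run elsewhere. Heating in 100 mM DTT returns that pool to the main species. Phosphorylation can also move it between bands, but we sum them. A few phosphates should scarcely alter its transfer to nitrocellulose.

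Next comes the antibody, where losing a kinase could expose an epitope and look like extra protein. That would worry us with a monoclonal or an antipeptide serum directed near a phosphorylation site. Our serum was raised against the whole protein and should recognize multiple epitopes, so a twofold effect would require phosphorylation to block at least half of all binding. Nothing here points to that. At the scanner, the dilution series tells us whether twice the signal means twice the material.

Finally, a deletion strain could carry a second mutation, but reversal on restoring the kinase answers that, and four independent cultures guard against a fluke. The kinase might act indirectly through growth or the cell cycle, yet it would still affect abundance, and sorting direct from indirect effects is normal work after a screen.

So yes, we can be fairly confident that this outcome would reflect a kinase-dependent change in Cdc34 abundance that our assay can detect. We should run the pilot as drafted and buy the panel if it meets that criterion.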